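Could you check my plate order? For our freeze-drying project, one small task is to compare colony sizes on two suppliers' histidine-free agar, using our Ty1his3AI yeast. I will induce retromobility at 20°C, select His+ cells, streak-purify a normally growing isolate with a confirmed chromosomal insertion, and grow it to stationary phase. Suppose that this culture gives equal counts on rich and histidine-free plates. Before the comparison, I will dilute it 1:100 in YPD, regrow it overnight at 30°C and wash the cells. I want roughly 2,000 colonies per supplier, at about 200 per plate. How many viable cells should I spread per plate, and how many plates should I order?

The number to spread depends on what fraction of your cells can grow without histidine on the day you plate them. In an ordinary Ty1his3AI experiment that fraction is tiny, because a cell becomes His+ only after the marked RNA has been spliced, copied into DNA and inserted. You will already have selected for that rare event. Your purified isolate carries a working, intron-free HIS3 gene in a chromosome, and its daughters inherit it like any other gene.

It is still worth asking whether a night in YPD, where histidine is freely available, could undo this. A 1:100 dilution allows about seven doublings. A plasmid or unintegrated DNA copy could be lost noticeably in that time, but you have confirmed integration. A Ty1 insertion can be removed by recombination between the repeats at its ends, although this happens far too rarely to alter a count of 200.

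Could a few histidine-requiring cells take over instead? Your equal counts on rich and selective plates show that they are at most a small minority, and since the isolate grows normally, they have no large advantage to exploit. Further transposition is low at 30°C and would leave the existing insertion in place anyway. Washing removes the histidine carried over from YPD.

We can therefore expect about one colony per viable cell, and 2,000 divided by 200 gives ten plates for each agar. Neighbouring colonies do compete for nutrients, but spreading the same suspension at the same density keeps that comparable between suppliers.

Spread about 200 viable cells per plate and order 20 histidine-free plates, ten from each supplier. I am confident that essentially all the cells will still be His+ after the overnight growth.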